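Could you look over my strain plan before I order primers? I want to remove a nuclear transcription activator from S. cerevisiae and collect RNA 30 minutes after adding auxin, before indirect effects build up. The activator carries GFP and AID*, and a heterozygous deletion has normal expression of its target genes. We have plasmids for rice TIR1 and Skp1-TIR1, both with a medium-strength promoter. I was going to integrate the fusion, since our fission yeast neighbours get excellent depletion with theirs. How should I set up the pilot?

Build your main strain with plain TIR1. In S. cerevisiae, attaching Skp1 can slow degradation, despite its success in fission yeast. Expect nuclear clearance in roughly twenty minutes with plain TIR1, but around two hours with the fusion, so your RNA could come from cells that still contain plenty of activator.

The price is losing perhaps a third of the protein before induction. Your heterozygote suggests that this is tolerable.

1. Put each receptor into the same tagged parent, keeping the medium promoter, and retain that parent as a control.
2. Without auxin, measure background-subtracted fluorescence F and calculate leak = 1 − F(receptor)/F(no receptor).
3. Add 1 mM of the auxin NAA to all three strains in early log phase. Follow F(t)/F(0) every five minutes at first.
4. Compare target transcripts in uninduced tagged and untagged cells.

Keep the least leaky strain that clears before your harvest. These timings rest on limited GFP reporter evidence, so let the pilot set the final collection time.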